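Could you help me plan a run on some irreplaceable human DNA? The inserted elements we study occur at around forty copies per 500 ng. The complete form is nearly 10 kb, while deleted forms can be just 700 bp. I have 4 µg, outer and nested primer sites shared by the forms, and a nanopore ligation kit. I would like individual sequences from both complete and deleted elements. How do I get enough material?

Templates from 0.7 to 10 kb can amplify together without losing the long ones when PCR proceeds in short rounds with purification between them. Predictions of short-product takeover from compounded, guessed efficiencies overlook this, so do not spend your DNA on size fractionation first.

Prepare six reactions of 500 ng. Pre-amplify with outer primers and LongAmp Taq for six cycles, then clean with 1.0× beads. Add unique molecular identifiers and universal tails in two nested cycles, followed by 0.9× beads in a buffer favoring fragments above 1.5–2 kb.

The decisive stage is four successive ten-cycle amplifications with universal primers, extending at 65°C for ten minutes. Begin with all the tagged DNA. Follow each round with 1.0× beads and a 30 µl elution, taking 10 µl into the next fresh reaction.

Sequence, group by identifier pair, remove chimeras, and merge similarly sized sequences exceeding 99.5% identity. Anticipate roughly one copy in ten, with uncertain proportions. The evidence is narrow, so use leftover DNA for a limiting-dilution check on lengths.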